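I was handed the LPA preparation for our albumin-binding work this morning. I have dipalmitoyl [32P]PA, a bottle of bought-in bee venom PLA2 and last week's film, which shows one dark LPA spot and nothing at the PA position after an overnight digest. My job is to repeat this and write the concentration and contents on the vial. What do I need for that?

The film only shows me molecules that kept their phosphate. This enzyme may carry phosphatase, leaving invisible monopalmitin in my chloroform and sending 32P into the water. I can't equate PA consumed with LPA made, and there's no established correction.

I'll count the input and both phases, remove aqueous LPA with butanol, and calculate the fraction dephosphorylated as (digest phosphate counts − no-enzyme phosphate counts) / input counts. I'll also run extract beside monopalmitin in hexane/diethyl ether/acetic acid, 60:40:1, and stain with primuline. My concentration will come from LPA counts per millilitre divided by decay-corrected specific activity.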